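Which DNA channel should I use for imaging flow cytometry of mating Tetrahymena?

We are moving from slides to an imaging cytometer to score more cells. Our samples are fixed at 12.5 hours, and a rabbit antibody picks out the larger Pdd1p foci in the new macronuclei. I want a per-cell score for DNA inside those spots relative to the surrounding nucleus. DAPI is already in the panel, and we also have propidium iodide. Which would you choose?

I would give that channel to a mouse antibody that recognizes double-stranded DNA regardless of sequence. Pdd1p bodies take up DAPI weakly but label strongly with anti-DNA antibody, and germline-limited sequences gather in them. They are probably DNA-rich, so a DAPI score would point the wrong way however many cells you collected. Nobody knows why this happens, which means propidium iodide cannot be trusted until it agrees with the antibody.

Titrate permeabilization and antibody until spot contrast stops changing. Build the spot mask from Pdd1p alone, and fill holes in the DAPI nuclear mask so that the software keeps the bodies. For both DNA labels, calculate (spot mean − background) / (nucleoplasm mean − background). Expect the antibody above 1 and DAPI below 1, although the cytometer's blur will pull both toward 1.

Check that DNase removes the signal, that RNase spares it, and that omitting anti-DNA leaves its channel dark. Then examine an aliquot by confocal microscopy, including fluorescence in situ hybridization for a repeated eliminated element. The underlying evidence is qualitative, so describe your score as relative staining.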